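The gene finder SNAP can locate exons more accurately when the DNA flanking its training genes is trimmed from 1,000 bases to 250. Its competitor GlimmerHMM gains nothing from the trim. The cause is unknown, but giving both the customary long flanks puts SNAP at a disadvantage.

Chemists can tilt a comparison just as innocently. A solvent rich in DMSO keeps iridium photocatalysts dissolved, but illuminated deazaflavin reacts with it and decomposes sooner. Deazaflavin therefore looks worse than it would in the watery conditions of protein labelling.

These cases have no mechanism in common. What links them is a fixed choice that costs one candidate more than another. Use that idea in the following exercise.

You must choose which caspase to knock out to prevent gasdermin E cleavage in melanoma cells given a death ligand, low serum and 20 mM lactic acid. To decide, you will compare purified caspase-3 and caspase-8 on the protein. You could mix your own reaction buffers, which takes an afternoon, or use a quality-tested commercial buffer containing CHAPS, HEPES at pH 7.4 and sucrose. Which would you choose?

To solve this, look for the fixed choice. The commercial buffer imposes one pH on both enzymes, as the export imposed one flank and the chemists one solvent. Since lactic acid can acidify cells, the winner in that bottle might be the wrong gene to remove.

The direction must be learned from experiment. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, and appears to bypass caspase-3 in acidified cells. The evidence is sparse and does not establish that it equals caspase-3 in speed.

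Mix your own buffers, using 25 mM MES and 25 mM HEPES with the usual additives, adjusted to pH 7.4, 7.0 and 6.5 at 37 °C. Incubate 2 µM substrate with and without 100 nM enzyme for up to two hours, and give most weight to the pH measured inside treated cells. Both enzymes cut at Asp270, so fragment size cannot confirm your choice. Knock down each separately before committing to the knockout.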